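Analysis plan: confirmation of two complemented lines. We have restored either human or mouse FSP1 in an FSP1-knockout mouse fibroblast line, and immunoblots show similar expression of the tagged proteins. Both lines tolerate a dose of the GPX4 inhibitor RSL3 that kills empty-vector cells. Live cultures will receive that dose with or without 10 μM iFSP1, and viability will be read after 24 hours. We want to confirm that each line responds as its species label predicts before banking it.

The expected result is that iFSP1 sensitizes the human FSP1 line and spares the mouse FSP1 line. That expectation would be unsafe for purified proteins in an NADH/resazurin assay, where high concentrations inhibit the mouse enzyme too and the distinguishing dose must come from paired titrations. Here the compound is applied to live cultures, the setting in which its human specificity holds at 10 μM. We will therefore use the single planned dose and interpret it in the usual way.

1. Seed both lines and the empty-vector control at equal density. Use triplicate wells, and repeat the experiment on three separate days.
2. Treat each line with solvent, iFSP1 alone, RSL3 alone, both compounds, and both compounds plus the ferroptosis inhibitor liproxstatin-1. Keep the final DMSO concentration equal throughout.
3. Subtract the cell-free background and divide each reading by the solvent mean for that line. Average replicate wells to give one value per condition per day.
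4. Accept a run only if RSL3 kills the empty-vector cells, both complemented lines tolerate it, and iFSP1 alone has little effect on viability.
5. Calculate sensitization as viability with RSL3 alone minus viability with both compounds. Report each day's value and the mean for each line.
6. Score a line as consistent with human FSP1 if it shows a large, reproducible loss of viability that liproxstatin-1 prevents. Score it as consistent with mouse FSP1 if it stays protected while the human line responds in the same run.
7. Bank the lines if both match their labels. If the mouse line is clearly sensitized, hold it and sequence the transgene to check for a swap or mixed culture. If neither responds, repeat with fresh iFSP1 before drawing any conclusion about identity.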